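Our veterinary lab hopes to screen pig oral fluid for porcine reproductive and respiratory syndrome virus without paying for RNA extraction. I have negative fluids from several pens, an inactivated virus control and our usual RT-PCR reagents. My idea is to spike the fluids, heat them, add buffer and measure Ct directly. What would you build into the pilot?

Pay most attention to what enters the tip. It is natural to shake a crude fluid before sampling, but in human saliva spiked with inactivated SARS-CoV-2, heated, buffered and assayed for N1 with SYBR Green, doing so raises Ct and can conceal the target entirely. That finding doesn't establish the same for pig fluid or your virus, and it varies among labs, so make the comparison part of your pilot.

Keep the pens' fluids separate. Spike, heat and buffer each, mix well, and dispense it into two tubes. Give one at least five minutes undisturbed and draw only supernatant, letting it resettle if you stir the deposit. Mix its partner just before drawing an equal volume. Run replicates of both together on one plate. If the mixed tubes repeatedly give later Ct values or none, even for only some pens, your test has the problem.

Settling leaves some misses in human saliva, so don't clear a suspect pen on a direct negative alone. Use settled supernatant as the pilot's working procedure.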